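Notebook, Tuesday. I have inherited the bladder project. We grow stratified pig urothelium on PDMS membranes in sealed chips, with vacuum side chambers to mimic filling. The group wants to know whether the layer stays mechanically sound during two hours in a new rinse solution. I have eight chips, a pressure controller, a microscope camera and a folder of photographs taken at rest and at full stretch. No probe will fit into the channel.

My first thought is to compare the photographs, but the PDMS probably supplies nearly all the stiffness. I could lose the whole layer and see the same extension.

Recovery speed is more promising. With springs k and dampers η in parallel, τ ≈ (η_device + η_tissue)/(k_device + k_tissue), so cells could add much damping with hardly any stiffness. Mature gut epithelium can lengthen recoil by about half. Labs have had mixed results, though, and urothelium needs its own calibration. I'll take two untreated chips through to stripping before committing the rest.

First I'll step through several pressures and check that steady strain rises linearly, as a standard linear solid requires. My controller sets load, so I'm after the retardation time, τ_c. Relaxation time would require fixed strain.

Then I'll hold about 10% stretch until it settles, vent abruptly and film at twenty frames per second for at least five seconds, repeating several times. The membrane moves vertically, so I must watch focus. Landmark spacing L gives strain as (L − L₀)/L₀, where L₀ is the resting spacing. I'll skip any instantaneous jump, fit ε(t) = ε_rest + A·exp(−t/τ_c) and look for patterns in the residuals.

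I'll follow rinsed and untreated chips across the full two hours so that drift can't pass for injury.

The reference matters most. Each chip gets about an hour of trypsin, a check that the cells are gone, and another recording with the tubing and valves untouched. That captures the PDMS response plus pneumatic lag. If my pilot chips recoil equally fast with and without cells, I'll examine maturity and venting speed before going further.

I'll report τ_c against each baseline, with scatter between releases and chips. A fall toward baseline would suggest damage, which I'll cross-check by imaging junctions in chips set aside for staining. I can't quote a Young's modulus, since this time belongs to the whole assembly.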